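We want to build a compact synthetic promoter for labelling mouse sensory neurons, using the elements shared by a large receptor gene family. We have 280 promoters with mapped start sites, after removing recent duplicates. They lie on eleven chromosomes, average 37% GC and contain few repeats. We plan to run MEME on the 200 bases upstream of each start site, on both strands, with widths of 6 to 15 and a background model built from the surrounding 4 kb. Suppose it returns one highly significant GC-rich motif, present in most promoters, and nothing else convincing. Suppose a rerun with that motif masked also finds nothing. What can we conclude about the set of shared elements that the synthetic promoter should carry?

With 280 promoters and mapped start sites, you have a good sample. Removing recent duplicates and drawing from eleven chromosomes makes shared ancestry an unlikely explanation for the motif, and there are few repeats to mislead you. Searching both strands is sensible, and widths of 6 to 15 cover most individual binding sites. I would take the GC-rich motif seriously.

The background model, though, does more than suppress false hits. It also determines which real sites are easy to see. At 37% GC, a particular six-base word made only of A and T occurs by chance about 0.4 times per promoter across both strands. One made only of G and C occurs about 0.016 times, roughly 25-fold less often. A short, degenerate AT-rich site could therefore be functional in many promoters and still barely stand out. If the surrounding 4 kb contains similar sites, a higher-order model would discount them further.

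That matters here because homeodomain proteins, which help specify sensory neurons, bind just such sites. Masking the GC-rich motif removes a competitor from the search, but leaves the chance frequency of AT-rich words essentially unchanged. The empty rerun shares the first run's blind spot, so it is little extra evidence of absence.

The 200-base window also excludes more distant elements, and sites used by only a subset of genes could be missed. Those are real limits, but the composition problem applies even to a common element lying inside your window. Nothing in the analysis tests whether the recovered motif is sufficient for expression.

You can conclude that you have one strong candidate component, but not that you have the complete set. I would build the promoter around a compact native fragment containing that motif, keeping its AT-rich flanks. First, check the promoters for short AT-rich words concentrated at consistent distances from the start site or motif, and use that to set the fragment's boundaries. Then compare it with a motif-only reporter in sensory neurons. I am confident that the search cannot establish completeness, while a missed AT-rich partner remains a plausible but unproven expectation.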